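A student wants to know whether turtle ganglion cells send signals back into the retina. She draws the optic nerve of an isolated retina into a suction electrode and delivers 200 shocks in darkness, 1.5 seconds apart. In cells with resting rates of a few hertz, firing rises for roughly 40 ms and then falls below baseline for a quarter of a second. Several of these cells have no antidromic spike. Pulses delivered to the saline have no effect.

One nerve shock can produce successive responses with different causes, so each needs its own test.

**1. Has she shown that neighboring cells drive the rise?**

No. The saline control shows that the nerve must be stimulated, and a missing antidromic spike shows only that none was detected. Stimulation could still change a cell's own excitability.

**2. What should she do next?**

She should record the same cells in 100 µM meclofenamic acid to block gap junctions. In bins bounded by 0, 10, 20, 40, 80, 160, 320 and 640 ms, she should compare rates with the 320 ms before each shock, using a Bonferroni-corrected bootstrap over trials. A separate run in 100 µM picrotoxin and 1 µM strychnine tests whether the fall requires inhibition.

**3. Suppose both treatments remove only the fall. What follows?**

The drugs acted, and the fall probably involves coupled inhibitory amacrine cells. Coupling alone is unlikely to explain the rise, leaving altered intrinsic excitability plausible but unproven. This expected pattern rests on limited salamander evidence, so she must check it in turtle.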